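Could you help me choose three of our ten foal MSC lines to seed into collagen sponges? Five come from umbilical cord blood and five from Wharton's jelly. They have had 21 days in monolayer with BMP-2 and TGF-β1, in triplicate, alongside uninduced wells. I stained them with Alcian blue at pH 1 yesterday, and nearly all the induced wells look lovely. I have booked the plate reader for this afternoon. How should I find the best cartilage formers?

The usual approach is to extract the dye and rank by absorbance, but that adds blue cells to blue matrix. A line that makes little cartilage in sponges can stain as strongly as a good one, with the colour inside its cells. Extraction erases that distinction, so book the microscope first.

1. Code the wells and photograph them with 10× and 20× objectives, in both brightfield and phase contrast.
2. Label each field unstained, intracellular, extracellular or mixed. Intracellular blue follows the cell bodies and leaves clear gaps, whereas matrix spreads between and beyond them. Leave dense clumps unresolved unless their edges show matrix.
3. Keep only lines with reproducibly more extracellular blue than their controls. Blue cells alone never qualify.
4. Rank these by the fraction of induced fields containing matrix minus the control fraction. Differences within replicate scatter are ties, which you can break in favour of cord blood.

This score is unvalidated, so check your choices after 28 days in sponges with safranin O and type II collagen staining. Include one rejected line if there is room.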